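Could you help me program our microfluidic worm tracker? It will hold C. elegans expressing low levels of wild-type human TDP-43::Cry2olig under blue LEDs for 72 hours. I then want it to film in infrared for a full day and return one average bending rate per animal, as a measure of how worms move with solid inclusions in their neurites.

Your infrared day counts as darkness for Cry2olig. In worm neurites, these inclusions appear immobile by one-minute photobleaching for six dark hours, but disappear around twelve. Expect that on your chip too, where a daily average would blend movement with and without them. Since laboratories get differing results, verify the timing by counting inclusions per fixed neurite length at 0, 6, 12 and 24 hours, using separate chips and unlit siblings. Film from lights-off and average only the first six hours, shortening that if counts decline sooner.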